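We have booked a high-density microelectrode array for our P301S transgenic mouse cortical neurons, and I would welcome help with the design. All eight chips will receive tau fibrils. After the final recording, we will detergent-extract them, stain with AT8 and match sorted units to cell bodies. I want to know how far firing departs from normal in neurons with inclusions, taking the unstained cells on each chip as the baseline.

Leave some chips unseeded, because your baseline cells may be affected too. In seeded P301S cortical cultures, detergent strips diffuse and punctate AT8 from neurons lacking inclusions. Comparing against them could understate a firing change. Record seeded and unseeded non-transgenic cultures as well.

Staining and network effects vary among laboratories, so begin with replicate coverslips, seeded and unseeded. Extract half to confirm inclusions. Fix the rest in detergent-free 4% paraformaldehyde, then permeabilise and stain for AT8 and MAP2. Measure inclusion-negative neurons blind, with matched settings.

If seeding lifts their signal beyond replicate variation, stain the chips unextracted. Try grouping units, blind to firing, as inclusion-bearing, diffuse or punctate only, or baseline, with a cutoff at the 95th to 99th percentile of unseeded P301S neurons. This grouping hasn't been validated, and whether diffuse staining impairs a cell is unsettled. If the conditions stain alike, mark inclusions alone with MC1, pFTAA or extraction.

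Unless neighbours match unseeded P301S neurons in both staining and firing, take your baseline from the unseeded chips.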